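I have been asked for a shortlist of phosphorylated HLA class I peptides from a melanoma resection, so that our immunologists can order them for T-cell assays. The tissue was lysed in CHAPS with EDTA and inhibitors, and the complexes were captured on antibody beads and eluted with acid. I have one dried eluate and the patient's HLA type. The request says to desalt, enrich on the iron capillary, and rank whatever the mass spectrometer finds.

What catches my eye is a detergent lysate that never saw nuclease. C18 could carry detergent and polymers forward, suppressing ionization, while letting hydrophilic peptides escape. I cannot rank candidates I never detect, so I will use hydrophilic interaction chromatography (HILIC).

DNA could plug the capillary, so first I will digest with 5 U Benzonase in 100 µL of 20 mM Tris (pH 8) with 2 mM MgCl₂ for an hour at 37 °C. Histones may remain. Then I will add phosphopeptide standards and dry everything.

I will redissolve in 10 µL of 200 mM ammonium formate (pH 3), add 90 µL acetonitrile, and load an equilibrated 10 µL polyhydroxyethyl aspartamide tip. After washing with the same solvent mixture, I will elute twice with 100 µL of 50% acetonitrile/0.2% acetic acid.

To keep carboxylates off the iron, the thoroughly dried eluate gets two 15-minute rounds of anhydrous 3 M methanolic HCl in the hood. Longer invites side products.

Evidence for phosphopeptides specifically is thin, so I will check my standards' recovery before ranking.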